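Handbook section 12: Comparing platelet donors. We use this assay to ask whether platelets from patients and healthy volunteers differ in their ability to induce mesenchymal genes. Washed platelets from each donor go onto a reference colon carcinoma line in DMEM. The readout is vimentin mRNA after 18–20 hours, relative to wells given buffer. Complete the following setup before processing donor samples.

Medium calcium can suppress this readout, probably by allowing platelets to activate prematurely.

1. Pilot 0, 1, 1.5, 2, 2.5 and 3.5 mM EGTA, because supporting evidence is thin. About 2 mM matches DMEM's calcium, while exceeding 3 mM can erase induction.
2. Add it just before the platelets, so they enter calcium-depleted medium.
3. Include buffer and TGF-β controls at every dose to expose effects on the cells themselves.
4. Adopt the dose maximizing platelet induction with controls and attachment unchanged.
5. Retitrate after changing media, because calcium contents differ.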